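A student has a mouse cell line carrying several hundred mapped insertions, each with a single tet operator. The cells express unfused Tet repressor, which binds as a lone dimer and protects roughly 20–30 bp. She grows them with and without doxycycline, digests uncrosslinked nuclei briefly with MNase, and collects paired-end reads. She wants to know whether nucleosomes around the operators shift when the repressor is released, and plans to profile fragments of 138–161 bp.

**1. When can an ordinary nucleosome window give a misleading profile?**

Trouble arises when a bound complex protects nearly as much DNA as a histone octamer. After mild digestion of native chromatin, occupied REST or CTCF sites can release pieces of about 122–137 bp, with a tail reaching core length. There, one follows those pieces separately, maps the flanks with 162–188 bp, and uses histone and factor ChIP to establish what occupies the centre. Even for those proteins, the evidence differs among laboratories.

**2. Does that concern apply to her operators?**

It does not. Her repressor covers only 20–30 bp, far below her lower limit, so its footprint will not be counted as a nucleosome. Excluding fragments near 147 bp would throw away useful reads.

**3. How should she proceed?**

She should keep 138–161 bp for both cultures, provided they were digested comparably. She counts midpoints in 10 bp bins around the operators, smooths over three bins, divides by the regional mean, and compares peak positions. A quick plot of length against position lets her confirm the window in her own libraries.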